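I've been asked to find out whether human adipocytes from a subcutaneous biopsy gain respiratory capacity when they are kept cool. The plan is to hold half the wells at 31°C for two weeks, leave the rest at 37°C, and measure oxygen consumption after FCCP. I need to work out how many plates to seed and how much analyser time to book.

One run at 37°C could mislead me. Adipocytes derived from mouse mesenchymal stem cells and adapted to 31°C beat warm-cultured controls on maximal respiration when assayed at 31°C, yet the gap vanishes at 37°C. I don't know whether human cells do this, so I need to check. I'll book two runs, one at each temperature, put both culture groups on each plate, and compare within plates. If the runs agree, one temperature will do afterwards. If the gap appears only at 31°C, I'll keep both and report each maximum with its assay temperature.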